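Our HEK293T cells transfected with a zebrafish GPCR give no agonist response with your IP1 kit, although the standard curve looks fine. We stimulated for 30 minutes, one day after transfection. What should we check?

The likeliest explanations are that too little receptor reaches the cell surface or that it doesn't couple to Gq. Your standard curve shows that the detection reagents work, but it doesn't test the cells or the stimulation step.

First, confirm that you used the kit's stimulation buffer, including for agonist dilutions, because IP1 won't accumulate without lithium. Then run one plate with receptor and empty vector cells, each given buffer, agonist or 100 µM carbachol, which activates endogenous muscarinic receptors. Stimulate for 60 minutes at 37 °C, as 30 can be short for a weak response. If carbachol fails too, try 10,000 to 40,000 cells per 384-well plate well and check that the readings fall within the standard curve. Transfected M1 or M3 makes a stronger control if the endogenous response is small.

If carbachol works, check transfection with GFP and surface expression by staining unpermeabilised cells for an N-terminal tag. If expression is poor, wait 48 hours and try 28 to 30 °C for the final day, which can help fish receptors fold. Codon optimisation and a cleavable signal peptide are the next steps.

To test coupling, include wells cotransfected with Gα15/16 or Gqi5, starting at a 1:1 DNA ratio. These redirect many receptors to IP1 production, so a rescued response suggests that yours normally uses another G protein. A cAMP assay is then a good alternative, with forskolin added if you suspect Gi.

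If the receptor is at the surface but still silent, try fresh agonist over a wide range, up to about 10 µM for a peptide or 100 µM for a small molecule. Use the zebrafish version of a peptide, since mammalian ones can be much weaker, and add 0.1% BSA to limit adsorption.

Finally, compare the unstimulated wells after converting to IP1 concentrations. A raised baseline with the receptor suggests constitutive activity, which can hide an agonist response, so titrate the DNA down.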